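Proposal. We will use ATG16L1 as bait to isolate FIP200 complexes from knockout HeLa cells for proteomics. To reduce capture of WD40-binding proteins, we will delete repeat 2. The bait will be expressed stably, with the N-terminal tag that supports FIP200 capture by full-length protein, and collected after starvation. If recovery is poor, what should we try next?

Review. Tag interference is an unlikely concern, since the same tag works on full-length bait.

My concern is the partly removed domain, because retained material can silence a binding site some distance away. A beta-spectrin fragment, for example, binds its partner far better once one more helix is removed, probably through unmasking. Here the six leftover repeats could cost you the complexes and suggest, wrongly, that FIP200 binds repeat 2.

That deletion can eliminate FIP200 binding with the site intact, and essentially abolish canonical LC3 lipidation. The mechanism is unsettled. Try removing the entire domain next, expecting weaker binding than full-length. This bait can also delay autophagy by hours and suppress basal turnover, so one harvest could mislead. Published results are mixed, so compare all three baits at matched expression, blotting the pulldowns for FIP200 and ATG5 at 0, 1, 3, 6 and 12 hours.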